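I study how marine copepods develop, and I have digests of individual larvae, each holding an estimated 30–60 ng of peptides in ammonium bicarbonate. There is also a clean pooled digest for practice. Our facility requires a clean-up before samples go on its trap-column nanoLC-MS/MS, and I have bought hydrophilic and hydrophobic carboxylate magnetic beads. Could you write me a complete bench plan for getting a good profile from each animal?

The choice that matters most is to put polyethylene glycol (PEG) into each digest before it meets the beads. Without a carrier, some peptides disappear, probably by sticking to surfaces. With 0.01–0.1% PEG, you can finish ahead of an uncleaned sample.

SDS may seem the more natural additive, but its safe range narrows as input falls. The beads handle 5% at 250 ng, yet 1% wipes out about three in four identifications at 10 ng. Your larvae are too small to assume it is safe.

1. Make an aqueous stock with 2% total PEG, divided equally among sizes 200, 400, 600, 3000, 4000 and 8000.
2. Pipette 0.75 µL into 14.25 µL digest for 0.1%. For 0.01%, dilute the stock tenfold first.
3. Blend your two bead types 1:1, wash them and add 6 µL at 50 µg/µL. Use this amount for every larva.
4. Bring the mixture to 95% acetonitrile by adding 399 µL. Pipette to mix and leave for 5 minutes.
5. Place on the magnet for 2 minutes and draw off the supernatant.
6. Resuspend in 500 µL acetonitrile, magnetize and discard the wash. Repeat once.
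7. Elute with 54 µL of 2% acetonitrile, repeat and pool.
8. Centrifuge for 10 minutes at 20,000 × g and transfer the supernatant.
9. Concentrate and acidify it, making the injection solution 0.001% in PEG 20,000.

Start with your practice pool, since the approach rests on limited plant work. At single-larva input, prepare three replicates each with 0, 0.01 and 0.1% PEG, plus unprocessed controls. Plot peak width and log2 intensity relative to the controls against retention time. A late dip suggests hydrophobic peptide loss. Take the smallest dose that delivers the whole benefit.

Tell the facility that traces of PEG remain and that long-term instrument effects are unknown. Keep the trap fitted, because the benefit is unestablished without it.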